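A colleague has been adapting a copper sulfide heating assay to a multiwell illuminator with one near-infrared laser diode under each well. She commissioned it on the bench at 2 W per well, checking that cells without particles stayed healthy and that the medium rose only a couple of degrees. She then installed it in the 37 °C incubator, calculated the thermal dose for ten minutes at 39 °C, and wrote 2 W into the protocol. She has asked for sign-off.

I would withhold approval, because 2 W is now likely to injure cells by itself. Her calculation assumes that the cells experience the temperature of the bulk medium. The illuminated layer may be hotter, and the incubator removes about 15 °C of headroom before damage begins at 41–45 °C. Tolerable power can shrink by a factor of three to five, which here suggests roughly 0.4–0.7 W. The mechanism is unsettled and the factor may differ for this illuminator, so she needs a direct test.

She should irradiate particle-free wells inside the incubator at 0, 0.2, 0.4, 0.6, 0.8 and 1 W, keeping her intended plate, fill and timing. Starting at a tenth matters, since a series beginning at a third could be harmful throughout.

The next day, she should divide each blank-corrected metabolic reading by that of unlit wells incubated alongside. She should also count cells and stain for death, as a thinned monolayer can look alive. I would approve a setting below the first decline that retains 90% viability in three runs.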